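Dear colleague,

At a larval zebrafish's tail wound, some cells glowing with a red macrophage reporter are really neutrophils. Unless those immune cells get a second colour of their own, a drug that blocks only neutrophils can appear to reduce macrophage recruitment.

Astrocyte purification has a similar weakness. Antibody beads applied to young mouse forebrain bring along cells of the myelin-forming lineage, probably because they share the target protein, and sequencing then credits astrocytes with their neighbours' transcripts.

In both, a trusted marker covers more cell types than its name admits, which bears on your thesis timetable.

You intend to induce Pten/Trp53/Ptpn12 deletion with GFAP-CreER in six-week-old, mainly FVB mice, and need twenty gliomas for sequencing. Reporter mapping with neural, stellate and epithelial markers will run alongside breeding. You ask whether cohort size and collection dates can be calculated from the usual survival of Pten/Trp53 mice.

That calculation assumes that your selector reaches only its advertised cells. The promoter stands where the red reporter and beads stood, with endothelium as the unrecognised extra. Because your extras can become tumours, you could greatly overestimate how many mice survive to yield gliomas.

One GFAP-CreER line hits a small minority of skin endothelial cells. Double mutants show no vascular skin lesions, whereas almost all triple mutants develop angiosarcoma. Finish mapping before fixing numbers. Add CD31, use your actual induction regimen with uninduced controls, and hunt through vessels in head, extremity and perianal skin. If endothelium is labelled, schedule skin inspections and size the cohort from a triple-mutant pilot.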